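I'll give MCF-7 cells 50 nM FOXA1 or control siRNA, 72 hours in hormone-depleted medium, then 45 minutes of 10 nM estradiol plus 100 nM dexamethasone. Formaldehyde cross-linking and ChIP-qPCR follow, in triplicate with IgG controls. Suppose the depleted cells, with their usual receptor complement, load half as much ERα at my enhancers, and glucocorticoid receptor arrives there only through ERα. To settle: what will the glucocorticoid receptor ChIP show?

What does my GR ChIP actually count? It counts enhancer fragments that come down with the antibody, whether GR touched the DNA itself or was cross-linked through a partner. If GR reaches these sites only through ERα, halving ERα removes half its landing places.

I might worry that FOXA1 depletion lowers the amount of either receptor, so that a weaker signal just reflects less protein. But the cells have their usual receptor complement, so that explanation is excluded. Both ligands are present, and 45 minutes is ample for nuclear entry and binding.

Could the remaining ERα carry more GR and hide the loss? Each bound ERα would have to carry about twice as much to cancel it. That might happen if GR were scarce and these enhancers captured most of it, but they should hold only a small share of the nuclear pool. I therefore expect GR loading per ERα to stay about the same.

Then I consider what I would see with no GR there at all. I would still recover some DNA nonspecifically, near the IgG level. Tethered proteins cross-link less efficiently than direct binders, so this floor could matter. The inefficiency should apply equally to both samples, but background makes the raw drop look smaller. As an illustration, a control signal at five times IgG would fall to three times IgG when specific binding halves. Only enrichment barely above background would conceal the change, and my IgG samples will show whether that is so.

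I expect the GR ChIP to show reduced occupancy at these enhancers after FOXA1 knockdown, to roughly half the control siRNA value when expressed as background-subtracted percent input. That would follow from the loss of ERα docking sites, without requiring FOXA1 to recruit GR directly.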